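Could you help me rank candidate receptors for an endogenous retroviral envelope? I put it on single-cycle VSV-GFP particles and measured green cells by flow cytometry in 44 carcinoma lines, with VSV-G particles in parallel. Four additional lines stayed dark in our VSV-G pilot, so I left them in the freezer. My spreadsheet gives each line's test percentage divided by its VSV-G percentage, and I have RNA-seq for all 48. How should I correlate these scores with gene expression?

Rebuild the scores first, because your gene ranking will inherit their errors. VSV-G signal depends both on the cell's support for the core and on VSV-G's own entry efficiency. Where that entry is tenfold weaker, your ratio is tenfold too high, so your top genes could simply mark poor VSV-G entry. The four frozen lines may also admit your envelope very well.

1. Thaw those four and test every envelope on all 48 lines. Since you have just one test envelope, add a second broadly active control that uses a different receptor from VSV-G.
2. Set each line's detection threshold from replicate wells given dose-matched envelope-free particles.
3. Read negatives again at about 72 hours, as signal can be late. Repeat saturated wells at a tenfold lower dose, diluting further if necessary.
4. Retain every line in which any envelope, including yours, reproducibly exceeds background. That signal shows the core works, so failures of other validated stocks point to entry blocks. If only one envelope works, confirm specificity with a blocking antibody or, where the receptor is known, a knockdown.
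5. Mark lines negative for everything as unresolved and leave them out of the correlation. Locating their block requires an independent entry assay.
6. Convert each unsaturated positive fraction p to m = −ln(1 − p), then calculate T = (m − m_background)/v, where v is stock volume. With equal cell numbers, score log10(T_line/T_reference), using the same stock on one fixed susceptible line. Record undetected entry as an upper bound.
7. Relate these scores to expression with a model that accepts upper bounds, such as censored regression. Analyse VSV-G separately in the same way. Genes that track every envelope may reflect support for the core.

The evidence for VSV-G-specific blocks is limited to a few lines and replicating VSV, and the blocks were inferred, so your rerun is the real check. The scoring formula is a suggested convention.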